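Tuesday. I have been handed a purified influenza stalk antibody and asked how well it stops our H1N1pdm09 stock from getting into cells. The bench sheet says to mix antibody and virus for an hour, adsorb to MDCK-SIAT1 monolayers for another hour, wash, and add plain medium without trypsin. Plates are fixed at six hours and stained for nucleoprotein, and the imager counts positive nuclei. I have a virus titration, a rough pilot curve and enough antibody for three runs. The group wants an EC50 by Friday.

The step to protect is the preincubation, because the antibody needs to be on the virions before they enter.

A stalk antibody followed by a wash does make me pause. When an assay runs overnight and scores multicellular foci, much of the inhibition can come from antibody limiting spread. Leaving it out of the overlay can then inflate the EC50 around tenfold, though the evidence for that is limited. But these plates are fixed at six hours, without trypsin, and each nucleus counts separately. I am scoring the first round of infection, so there is no spread for the antibody to block. Entry is also what I was asked about. I will follow the sheet.

1. I will prepare eight threefold dilutions centered on the pilot midpoint, in triplicate, with virus-only and uninfected controls on every plate.
2. I will choose a virus dose from the linear part of the titration, so that counts track successful entry, and incubate it with each dilution for an hour at 37°C. Concentrations will refer to the final mixture.
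3. I will adsorb the mixtures for an hour, wash, and add plain medium as written.
4. I will fix at six hours, stain for nucleoprotein, and count positive nuclei using one intensity threshold set from the uninfected wells.
5. After subtracting background, I will calculate percent inhibition as 100 × (1 − treated count / virus-only count) and fit it against log concentration, checking that the curve reaches both plateaus.
6. I will complete three independent runs and give the geometric mean EC50 with its range.

Friday's report will call this a single-cycle entry EC50 and say when the antibody was present. The protocol needs no extra arm and no antibody in the medium after the wash.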